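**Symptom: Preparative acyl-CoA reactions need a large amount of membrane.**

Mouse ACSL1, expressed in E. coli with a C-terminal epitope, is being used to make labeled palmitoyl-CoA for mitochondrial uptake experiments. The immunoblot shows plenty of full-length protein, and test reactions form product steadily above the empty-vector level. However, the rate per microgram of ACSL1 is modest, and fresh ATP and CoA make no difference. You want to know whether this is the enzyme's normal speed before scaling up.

**Possible cause:** The epitope may be slowing the enzyme without stopping it. C-terminal tagging can make human ACSL6 about a tenth as active as N-terminal tagging does. Mouse ACSL1 may suffer too, although reports conflict and its penalty is uncertain.

**Remedy:** Restore the native C-terminus and put the tag at the N-terminus. To confirm the diagnosis, express both versions and untagged ACSL1 separately. Subtract the empty-vector rate from each, then divide by the enzyme detected with a single anti-ACSL1 antibody. Take the untagged rate as normal, since literature rates from C-terminal fusions may also be depressed.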